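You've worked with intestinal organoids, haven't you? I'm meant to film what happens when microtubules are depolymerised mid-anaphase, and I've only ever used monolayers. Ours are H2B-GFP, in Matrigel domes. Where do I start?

I'm an AI, so I have no bench experience, but I'd start by working out how quickly you can get drug to the cells. Anaphase lasts only a few minutes, and diffusion through a Matrigel dome can use up that whole window.

Replate small organoids in a thin layer of Matrigel, about 10 µL spread across each well of an eight-well glass-bottomed slide. Keep the slide cold for several minutes so they settle near the glass, then set the gel and image one to three days later. Use a spinning disk with a 40x water or silicone objective at 37 °C with CO2. Look in the crypt buds, where mitotic nuclei move towards the lumen.

First film untreated divisions, taking a 20 to 30 µm stack at 2 µm steps every 20 to 30 seconds with low laser power. That gives you normal timing and shows whether the imaging is tolerated. Spindles lie at all angles to the coverslip, so measure chromosome separation in 3D.

Next, measure the drug delay. H2B won't show microtubule loss, so add SiR-tubulin at around 100 nM for several hours, with 10 µM verapamil if efflux spoils the labelling. Add nocodazole to 10 to 33 µM final, as an equal volume of warm 2x solution, and time the disappearance of metaphase spindles. SiR-tubulin can stabilise microtubules, so confirm with unlabelled organoids fixed at intervals and stained for tubulin.

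For the real run, if the delay is short, follow a metaphase cell and add drug at the first sign of separation. Record the addition time and use matched DMSO additions as controls. Expect one useful cell per well, so prepare plenty, and rehearse pipetting without touching the slide.

If depolymerisation takes more than a minute or two, release the organoids with cold medium and let them attach to Matrigel-coated glass, leaving them directly exposed. If it's still too slow, you could dose while filming several metaphase cells and keep any that are in mid-anaphase when the drug takes effect. Pilot this first, as nocodazole may arrest nearly all of them in metaphase. Organoid-derived monolayers are the easier fallback if your question doesn't depend on 3D architecture.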